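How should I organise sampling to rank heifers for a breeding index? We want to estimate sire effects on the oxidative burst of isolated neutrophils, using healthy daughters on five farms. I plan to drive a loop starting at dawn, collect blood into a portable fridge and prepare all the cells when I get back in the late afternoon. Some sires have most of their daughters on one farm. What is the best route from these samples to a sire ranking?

Break up the loop, or your ranking could partly reflect driving order. In refrigerated heifer blood, neutrophil viability after isolation is around 90% for three hours and about 80% by six, when burst is also lower. Sires from your first farm could look poor simply because their daughters' blood waited longest.

Keep tubes at a steady 4°C and start isolation within three hours of each trip's first bleed. Record delays and balance them across sires. Allow longer only if paired tubes, one processed immediately and one after the full wait, agree on viability and burst.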